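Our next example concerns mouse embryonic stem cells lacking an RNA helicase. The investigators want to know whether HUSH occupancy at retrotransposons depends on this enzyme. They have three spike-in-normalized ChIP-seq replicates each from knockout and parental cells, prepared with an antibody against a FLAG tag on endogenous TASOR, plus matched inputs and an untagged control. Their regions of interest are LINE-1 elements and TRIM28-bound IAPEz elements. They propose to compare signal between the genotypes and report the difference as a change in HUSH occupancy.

Now, you may remember that occupancy measurements can mislead when the protein being pulled down belongs to more than one complex. With HUSH, that happens when people follow MPP8. It also binds independently at TRIM28-bound LTR elements, so its signal can go up there as HUSH goes down.

But look at what was immunoprecipitated here. The tag is on TASOR, the defining subunit, and it was measured in both genotypes. Any MPP8 arriving with TRIM28 outside HUSH contributes nothing to that signal, even on IAPEz. Their proposal is sound, and they need no second subunit to interpret it.

So we proceed in the ordinary way. We call peaks using the input and untagged controls, count reads over a common set of regions, and apply the spike-in scaling. We calculate log2(knockout/parental), test it across replicates, and summarize each repeat family. A reproducible negative value means less HUSH on those elements, and a positive value means more. They can report exactly that, for the IAPEz copies as well as the LINE-1s.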